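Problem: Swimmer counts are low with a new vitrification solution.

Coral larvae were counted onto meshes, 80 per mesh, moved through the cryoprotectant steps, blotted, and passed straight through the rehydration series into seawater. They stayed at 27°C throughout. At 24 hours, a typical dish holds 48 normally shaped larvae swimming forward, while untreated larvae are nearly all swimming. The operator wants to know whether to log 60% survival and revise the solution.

These larvae stayed at 27°C, so this run measures the effects of the solution and handling, and the ordinary calculation applies. Log 100 × 48/80 = 60% survival at 24 hours.

Swimmer counts become doubtful when coral larvae have actually been vitrified and warmed. They can then apparently crack into pieces that swim like small, normal larvae, and their volumes must be compared with controls before each is accepted as one survivor. No glass formed in this run, so that cracking had no opportunity to occur.

Score the remaining dishes in the same way, dividing normally shaped, directional swimmers by the number loaded. Exclude larvae that lie still or spin in place, even if their cilia are beating. Report each mesh separately, with the untreated result alongside.

Treat the loss as real and go ahead with the revision. Try a shorter exposure, a lower concentration or more gradual dilution, changing one thing at a time. A mesh carried through the same motions in plain seawater will show how much of the loss comes from handling.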